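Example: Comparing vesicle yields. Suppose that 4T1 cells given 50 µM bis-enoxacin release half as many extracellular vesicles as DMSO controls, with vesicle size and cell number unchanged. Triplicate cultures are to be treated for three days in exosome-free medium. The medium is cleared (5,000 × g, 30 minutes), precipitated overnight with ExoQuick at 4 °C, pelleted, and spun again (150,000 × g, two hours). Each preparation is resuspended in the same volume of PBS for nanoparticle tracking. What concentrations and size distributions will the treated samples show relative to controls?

Nanoparticle tracking was established on clean suspensions of particles such as polymer beads. Using it to count vesicles assumes that vesicles make up most of the scattering objects and that a similar fraction is recovered and detected in each sample. Unchanged vesicle size supports the second assumption, while the first needs some thought.

ExoQuick also collects protein aggregates and any lipoproteins in the medium, and these would add to both counts. If background made up a fifth of the control count, a true ratio of 0.50 would read as 0.60. It would need to make up about four-fifths to push the ratio to 0.90 and effectively hide the effect. Three days of conditioning by 4T1 cells should supply abundant vesicles, while clearing removes large debris and ultracentrifugation leaves behind much of the soluble protein, polymer and buoyant lipoprotein. Modest compression is therefore more likely than loss of the difference.

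A background confined to the treated cultures would matter more. Bis-enoxacin is a bisphosphonate and could form particles with calcium in the medium. At 50 µM there are roughly tens of micrograms of drug per millilitre, enough to affect the count if several percent ended up as vesicle-sized particles. However, calcium binding need not cause precipitation, and coarse, dense precipitate would be removed at 5,000 × g. The material would have to remain small through three days of incubation and then survive resuspension. This is possible but is the less likely outcome, and cell-free medium processed with and without drug would reveal it.

The treated samples should therefore show about half the control particle concentration, perhaps slightly more before subtraction of the medium blank. Their size distributions should have essentially the same shape and mode, probably around 100–200 nm as a rough estimate, with the treated curve lower throughout and the two overlapping after normalisation.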